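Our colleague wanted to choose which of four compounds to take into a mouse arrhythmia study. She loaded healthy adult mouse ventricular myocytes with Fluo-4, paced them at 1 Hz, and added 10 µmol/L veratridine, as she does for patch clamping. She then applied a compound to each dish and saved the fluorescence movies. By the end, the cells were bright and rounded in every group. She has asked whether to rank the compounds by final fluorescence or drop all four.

These movies cannot support either decision. The cells appear irreversibly overloaded with calcium, so even a useful compound would fail. Repeat the comparison starting near 20 nmol/L veratridine, which can provoke extra transients within minutes.

A patch-clamp dose can be a hundredfold or more too high here. Whole-cell clamp controls voltage and dialyzes sodium. Intact cells probably accumulate sodium with every beat, and sodium/calcium exchange then favors calcium loading.

The starting dose rests on limited evidence, so titrate in cells with regular baselines. Go lower if they approach hypercontracture and slightly higher if they stay regular, until unpaced events persist and cells survive throughout.

Take each cell through baseline, veratridine, veratridine plus compound, and veratridine again, allowing more than two minutes per treatment. Record each final 50 seconds continuously at 20 Hz or faster, and count peaks that match no logged stimulus. Rank compounds by 1 − (mean count with compound)/(mean count with veratridine alone). Before advancing one, check that events return on its removal and that it spares normal transients.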